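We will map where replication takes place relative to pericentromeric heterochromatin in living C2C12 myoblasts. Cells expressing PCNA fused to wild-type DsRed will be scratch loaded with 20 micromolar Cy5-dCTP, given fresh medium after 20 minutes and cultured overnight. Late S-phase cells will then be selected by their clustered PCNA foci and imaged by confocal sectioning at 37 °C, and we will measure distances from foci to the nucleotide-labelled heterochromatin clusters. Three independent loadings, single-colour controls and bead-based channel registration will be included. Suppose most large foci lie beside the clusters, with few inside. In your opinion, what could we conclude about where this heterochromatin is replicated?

I first need to know that each colour marks what I think it does. The Cy5 pulse labels whatever was replicating at loading, so only cells then copying their pericentromeric DNA will have labelled chromocentres. Those large clusters are fairly distinctive in mouse cells, and a DNA stain can confirm them, so this seems manageable.

The PCNA tag troubles me more. A fluorescent tag need not disturb PCNA, and GFP fusions with a suitable linker report replication well. Wild-type DsRed, however, is an obligate tetramer that also tends to aggregate, and PCNA is a trimer. Joining them lets each tag link several clamps and each clamp link several tags, favouring large cross-linked assemblies. DsRed also takes many hours to a day or more to mature, so the red signal favours older protein, including any accumulated in deposits. Endogenous PCNA could sustain replication while the fusion sits elsewhere.

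Could that produce the whole result? I think it readily could. Bulky assemblies would tend to be excluded from compact chromatin and lie beside it. Because I would be identifying late S phase by clustered red foci, I could also be selecting the cells with the worst aggregation, whatever their cell cycle stage. Bead registration, single-colour controls and repeated loadings would reveal none of this.

I could therefore conclude only that DsRed-PCNA accumulates beside the clusters. Replication at the chromocentre surface is biologically plausible, but these foci may well be aggregates and cannot establish it. I would repeat the experiment with low levels of monomeric GFP-PCNA or mRFP-PCNA with a flexible linker, and confirm that the foci coincide with a short EdU pulse. I would also map a pulse of a few minutes against DAPI-bright chromocentres in untransfected cells. If that newly made DNA also lies at the surface, the peripheral interpretation would be supported.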